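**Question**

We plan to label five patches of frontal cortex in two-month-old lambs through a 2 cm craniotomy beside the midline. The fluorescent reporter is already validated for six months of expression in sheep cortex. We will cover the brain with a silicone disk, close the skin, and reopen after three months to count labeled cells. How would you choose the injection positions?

**Best answer**

Most people would worry about the reporter fading, but your validation covers twice the interval you need.

I would look instead at your use of a growing structure to define what gets counted. When successive observations take in different parts of a system, that substitution gets reported as real change. In ancient dental plaque, for example, two bacterial species mistaken for one can suggest that genes were recently gained, when it is the mix of species sampled that differs with age.

Your craniotomy selects the cortex, and it may select different cortex in an older lamb. Covered patches would lower your counts and make sound injections look unsuccessful.

In young Yucatan minipigs, remodeling buries the lateral side of a hole over the rostral gyrus within 1–3.5 months, while the medial side remains visible. That evidence is qualitative, and I would not assume that sheep shift in the same direction.

Run a pilot for the full three months. Photograph medial and lateral sites against the vessels, and measure their distances from the rim at both surgeries. If lambs behave like the pigs, put subsequent injections in the medial half, spaced front to back and clear of the sagittal sinus. Trace any missing patch along its vessels, and extend the bone opening over it before scoring it as negative.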